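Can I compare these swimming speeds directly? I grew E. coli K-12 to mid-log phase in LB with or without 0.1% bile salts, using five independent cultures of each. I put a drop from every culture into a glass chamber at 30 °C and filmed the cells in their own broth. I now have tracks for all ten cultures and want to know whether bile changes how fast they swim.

The usual approach is a direct comparison, which is flawed when the readout is halo width in soft agar. Even 0.1% bile salts can weaken 0.3% agar, letting unchanged swimmers spread farther. Moving pretreated cells to bile-free plates avoids that, but the response may fade.

Your cells were filmed in their own broth, so there was no gel to weaken and exposure never stopped. Go ahead as planned. Divide each swimmer's path length by time, average within cultures, and compare the two sets of five means. Report the motile fraction too.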